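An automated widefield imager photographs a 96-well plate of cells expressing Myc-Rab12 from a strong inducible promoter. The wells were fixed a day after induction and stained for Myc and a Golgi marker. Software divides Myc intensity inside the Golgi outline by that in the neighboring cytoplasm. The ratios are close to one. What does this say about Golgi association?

Each Golgi pixel collects membrane signal M plus cytosolic signal C, so the ratio is roughly (M + C)/C = 1 + M/C. Overexpressing Rab12 makes C large, whichever terminus is tagged, pushing the ratio toward one despite real binding.

We must therefore lower C before fixation locks it in. Open the plasma membrane of unfixed cells with 40 µg/mL digitonin for 5 minutes on ice, rinse away the cytosol, and then fix. The extraction-resistant part of M can now stand out.

Success varies between laboratories, so confirm against unextracted wells that haze falls and Golgi shape survives.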